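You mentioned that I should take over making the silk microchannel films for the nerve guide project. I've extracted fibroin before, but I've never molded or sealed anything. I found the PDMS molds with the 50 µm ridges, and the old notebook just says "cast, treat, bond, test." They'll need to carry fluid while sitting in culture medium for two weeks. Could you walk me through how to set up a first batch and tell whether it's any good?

Start with six patterned films and six flat lids. Cast bubble-free 7% fibroin at about 0.3 mL/cm², aiming for 150 to 200 µm thickness, and dry level for two days. Peel, punch ports, then water anneal overnight in a vacuum desiccator containing water to make them insoluble.

Bonding takes practice. Spread a barely wet layer of fibroin on the lid, lightly clamp the pair between PDMS pads, and hold at 70 °C overnight. Set the seam in 70% ethanol for an hour, then rinse thoroughly.

Soak overnight in PBS and pump dye at 1 to 5 µL/min. Blocked channels usually mean excess glue, while leaks suggest uneven contact. Run three in sterile medium at 37 °C for two weeks, looking for sharp channel edges and outflow within 10% of input.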